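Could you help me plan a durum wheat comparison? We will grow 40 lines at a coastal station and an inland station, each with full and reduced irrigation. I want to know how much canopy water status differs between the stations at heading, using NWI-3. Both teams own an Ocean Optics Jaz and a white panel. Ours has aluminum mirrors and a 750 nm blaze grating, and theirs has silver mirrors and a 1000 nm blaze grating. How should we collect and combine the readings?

Bring both instruments to one field before you merge anything. Those two configurations give correlated but offset NWI-3 values in wheat, so a simple comparison of station means would mix crop water status with an instrument difference. Don't count on your panels to remove it. The offset has only been mentioned in passing, with no size or direction to expect, and its cause isn't established.

1. Choose plots from both irrigation treatments, so that you cover wet and dry canopies. Reserve some for verification.
2. Read each plot simultaneously with both units. Each team should keep the panel, height, field of view and processing it uses at home, because those are the setups whose data you will combine.
3. Calculate NWI-3 = (R970 − R880)/(R970 + R880) from each unit's reflectances, and take theirs minus yours for every plot.
4. Graph those differences against the index, and weigh them against the smallest station difference you care about. Neither strong correlation nor good repeatability demonstrates agreement.
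5. If the differences are systematic and big enough to matter, start by subtracting their mean from the other team's values. If they vary with the index, fit a line that predicts your values from theirs instead.
6. Apply the correction to the reserved plots, ideally read on a different day, and include the remaining error in the uncertainty of the station difference. Check again if you continue for another season.

Pool the raw values if the differences prove negligible, or the corrected values if a systematic correction passes verification. If the differences are large and erratic, or the teams cannot meet, compare lines and irrigation treatments within each station, and report the station difference as confounded with instrument.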